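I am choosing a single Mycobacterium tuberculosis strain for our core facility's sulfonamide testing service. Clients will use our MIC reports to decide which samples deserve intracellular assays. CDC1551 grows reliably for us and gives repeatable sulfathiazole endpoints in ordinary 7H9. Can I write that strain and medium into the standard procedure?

That pairing could make clients discard active samples. CDC1551's MetH is defective, so B12, which host cells evidently provide, shuts down its backup enzyme MetE and traps folate. Your B12-free broth hides the resulting sensitivity, yet adding B12 with only this strain would exaggerate general activity.

Specify both CDC1551 and MetH-intact H37Rv. Report each MIC without B12, with B12 titrated from 1 µM, and with B12 plus 1 mM methionine, which checks for simple starvation. Reject conditions whose drug-free wells fail. Few strains have been examined, so validate the service against macrophage colony counts.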